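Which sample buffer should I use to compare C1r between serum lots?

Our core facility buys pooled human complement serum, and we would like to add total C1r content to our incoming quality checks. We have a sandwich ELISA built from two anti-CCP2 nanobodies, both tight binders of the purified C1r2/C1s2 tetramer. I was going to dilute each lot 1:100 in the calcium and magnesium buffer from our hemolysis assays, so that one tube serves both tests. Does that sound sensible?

Use separate tubes. Your hemolysis buffer preserves C1, and assembled C1 probably shields CCP2, so even excellent tetramer binders can miss serum C1r. Simply diluting without calcium is not a dependable cure. For the ELISA, make the 1:100 dilution, subsequent dilutions and calibrators in PBS with 0.05% Tween-20 and 0.5% BSA, adding 5 mM EDTA and no calcium. Chelation breaks up the complex. This isn't established for every pair, so check that EDTA boosts serum without boosting purified C1r. Keep it out of the hemolysis tube, which needs intact C1.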